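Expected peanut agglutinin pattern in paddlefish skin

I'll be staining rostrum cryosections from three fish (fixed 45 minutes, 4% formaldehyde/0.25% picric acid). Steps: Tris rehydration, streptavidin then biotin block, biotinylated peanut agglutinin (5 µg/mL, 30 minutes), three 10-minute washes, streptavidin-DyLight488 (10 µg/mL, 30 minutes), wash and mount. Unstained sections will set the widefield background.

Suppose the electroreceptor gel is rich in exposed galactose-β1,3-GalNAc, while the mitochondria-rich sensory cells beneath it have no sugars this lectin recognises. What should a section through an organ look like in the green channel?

Your green signal will appear wherever the labelled streptavidin binds, so the question is whether it finds anything besides lectin on the gel. Mitochondria-rich cells contain plenty of biotinylated carboxylases, which could make the sensory layer look positive without any lectin binding. Your block deals with this in the right order: streptavidin covers tissue biotin, and free biotin then fills its spare sites so that it cannot capture the lectin. A substantial share would have to escape blocking to rival a glycan-rich gel, which is unlikely in cryosections. Unstained sections don't test this, so if you do see granular cytoplasmic staining, compare a blocked section given only streptavidin-DyLight488.

Those cells may also show green autofluorescence from flavins and fixation. After only 45 minutes in formaldehyde and picric acid, with no glutaraldehyde, this should be modest beside the specific signal, and your unstained sections will show its level.

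The other consideration is whether the hydrated gel stays in place. It can shrink or partly detach during sectioning and washing, but fixation should retain protein-associated material, and it leaves the sugar that peanut agglutinin recognises intact. Loss would have to be nearly complete to erase the pattern, whereas gaps or retraction from the wall are more likely.

You should see bright green gel in the lumen of the ampullary organ, extending up the short canal towards the pore where the section passes through it. It may appear as a solid plug, strands or a lining. The sensory cells beneath should be dark or faint, close to their level in unstained sections. A bright edge at their apical surface would fit adherent gel and widefield blur, and would not by itself indicate that the cells bind the lectin.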